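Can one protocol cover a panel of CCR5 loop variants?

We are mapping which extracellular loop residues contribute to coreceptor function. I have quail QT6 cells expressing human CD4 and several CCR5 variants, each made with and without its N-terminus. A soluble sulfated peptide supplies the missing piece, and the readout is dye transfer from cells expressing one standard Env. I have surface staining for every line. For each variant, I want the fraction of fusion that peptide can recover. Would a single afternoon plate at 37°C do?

It would show what happens at 37°C, but it could miss much of the recoverable fusion. Although peptide binding is fast, a tailless receptor seems to be recruited over hours, and only after peptide has bound. Warm Env probably loses activity during that time, so a usable variant might look nearly dead.

The remedy is to let the cells sit together with peptide while it is slightly too cool to fuse. Above all, don't preincubate the panel and dispense peptide at the end. Time spent without peptide does not advance the slow step.

1. For every construct, find the warmest temperature that still prevents fusion, with peptide included for tailless forms. Start near 27°C for those and 18°C for the complete forms. A shared 18°C incubator is tempting, but tailless CCR5 engages poorly there.
2. Combine effectors, targets and 200 μM peptide together. Set up tailless wells without peptide and complete-receptor references too.
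3. Incubate for two hours, each at its own arrest temperature.
4. Shift to 37°C in the same medium and photograph two hours later.
5. Divide fused cells by the total of fused cells and unfused targets in contact with an effector to get F. For each variant, percent recovery is 100 × [F(tailless with peptide) − F(tailless alone)] / F(complete).

Check for leaky arrest by giving spare wells saturating gp41 inhibitor immediately before the shift. You should see virtually no transfer. Use your staining to match lines, or report the differences, because even twofold variation in density can strongly affect assembly and mimic a loop effect.

This schedule rests on little evidence across Envs, and your variants may behave differently. Pilot it against immediate 37°C coculture and against peptide added for the last 30 minutes, then increase the incubation until recovery stops rising. Expect less benefit where peptide is already used well or isn't needed. Present the values as what each variant can recover under favorable conditions.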